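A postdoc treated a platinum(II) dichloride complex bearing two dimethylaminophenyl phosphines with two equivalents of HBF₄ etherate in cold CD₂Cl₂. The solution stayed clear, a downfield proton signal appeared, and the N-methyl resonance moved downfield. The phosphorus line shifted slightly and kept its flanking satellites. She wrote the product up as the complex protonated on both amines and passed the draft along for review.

Spectra like these arise when protons attach to pendant nitrogens and leave the metal's coordination sphere alone. The positive charge deshields the neighboring methyl groups, while the more distant phosphorus atoms respond only modestly. The satellites come from the roughly one third of molecules containing ¹⁹⁵Pt.

An acid with a weakly coordinating anion would deserve suspicion if the phosphine were bound to silver chloride. Silver exchanges ligands readily, and precipitation of AgCl can pull it away, so that the proton ends up on phosphorus. Cold HCl is useful there because the extra chloride apparently keeps silver bound and dissolved.

Her metal is platinum(II), however. Its bonds to phosphorus are strong and slow to break, and the sample contains no silver to precipitate. The surviving satellites directly show that the phosphines remain coordinated. She has no reason to change acids or search for a narrow temperature window.

The assignment can go forward. She should complete the ordinary characterization by integrating the N–H against the methyl signal and listing the shifts, Pt–P coupling, solvent and temperature.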